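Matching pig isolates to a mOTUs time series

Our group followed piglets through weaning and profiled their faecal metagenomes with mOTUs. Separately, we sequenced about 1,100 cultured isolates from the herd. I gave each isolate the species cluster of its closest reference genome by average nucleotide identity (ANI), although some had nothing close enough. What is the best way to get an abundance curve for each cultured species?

Ask mOTUs where it puts reads from those isolates before drawing any curves. Like MetaPhlAn, it measures marker genes, so its answer need not be the cluster of the closest whole genome. Related isolates can all shift together, even when your references match the database release, leaving you with a flat line or another species' curve.

Pick a handful of isolates at random from every assigned cluster, and include all those without a close reference. Checking only weak hits would miss clusters that match well but profile differently, and a second ANI program would not test the markers.

For each genome, simulate roughly tenfold coverage at your piglet read length. Run it alone through the same mOTUs version, database and parameters, then compare labels. When a cluster's tested members all point to one other identifier, reassign the entire cluster. When they scatter, run the rest and assign them individually. Unmatched isolates take their dominant mOTU, if any. Keep both labels on file and join on exactly what mOTUs prints.

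There is no established mismatch rate, so count your own. If an isolate's own reads go undetected, its abundance is unknown.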